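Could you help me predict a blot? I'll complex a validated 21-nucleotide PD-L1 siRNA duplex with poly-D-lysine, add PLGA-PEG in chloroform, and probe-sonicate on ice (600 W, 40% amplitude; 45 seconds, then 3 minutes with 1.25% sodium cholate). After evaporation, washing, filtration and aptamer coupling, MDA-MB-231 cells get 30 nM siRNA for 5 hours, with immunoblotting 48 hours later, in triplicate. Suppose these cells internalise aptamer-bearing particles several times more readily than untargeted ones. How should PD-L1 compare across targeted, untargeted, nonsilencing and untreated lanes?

The obvious prediction is that PD-L1 will be faintest with targeted particles, only modestly reduced with untargeted ones, and about equally strong in the nonsilencing and untreated lanes. Several times more uptake during a five-hour exposure should deliver more siRNA to the cytoplasm, and 48 hours allows existing protein to turn over.

What could undo this is destruction of the siRNA during nearly four minutes of probe sonication, which would leave all four lanes alike. But sonication breaks long nucleic acids by pulling along their length, and fragmentation levels off at roughly a hundred to a few hundred base pairs. Your duplex, about 6 nm long, is far below that. It is also complexed with polylysine and kept on ice, and chloroform is routinely used in isolating intact RNA. Any minor loss would be shared by the targeted and untargeted preparations.

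So the prediction holds. After normalising to a loading control, expect band intensity to run targeted < untargeted ≤ nonsilencing ≈ untreated, although knockdown need not scale in proportion to uptake.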